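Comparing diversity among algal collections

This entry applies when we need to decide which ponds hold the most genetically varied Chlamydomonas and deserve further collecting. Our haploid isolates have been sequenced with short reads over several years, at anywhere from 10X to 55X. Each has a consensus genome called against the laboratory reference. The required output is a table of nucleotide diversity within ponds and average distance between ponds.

1. Mask weak, heterozygous and indel-adjacent calls in each isolate separately, so one failure does not erase a site for everyone.
2. Compute pairwise distance as differences divided by jointly called sites, invariant ones included. Do not demand calls in nearly all isolates. Variable sites fail most, so that rule can hide depth bias by leaving mostly reference-like sequence.
3. Plot depth against distance to the reference and to a fixed panel about equally related to all ponds. Shallow genomes can look falsely similar even when almost complete.
4. Admit only isolates above the depth where the curves level off. This is the main safeguard. Evidence across species is thin, so find the threshold from our own plots.
5. Average the admitted pairs within ponds (π) and between ponds (Dxy).
6. Where a pond has fewer than two admitted isolates, divide its π by that of equally shallow isolates from one well-sampled pond, over identical regions, so both carry similar bias.
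7. Replot. If the leftover trend rivals pond differences, multiply distances by f(standard depth)/f(observed depth), with f the fitted curve.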